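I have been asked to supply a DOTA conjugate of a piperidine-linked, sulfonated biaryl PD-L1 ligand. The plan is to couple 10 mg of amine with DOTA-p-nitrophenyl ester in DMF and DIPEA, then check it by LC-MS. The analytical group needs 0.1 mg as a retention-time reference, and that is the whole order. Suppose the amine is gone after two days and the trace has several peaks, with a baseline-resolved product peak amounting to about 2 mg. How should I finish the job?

Crowded traces in this coupling can arise because part of the conjugate carries one to three extra p-nitrophenyl groups, each adding 121.02 to its mass. That matters when I need as much material as possible, since collecting only the product peak leaves those adducts behind. In that case I would look for their masses and stir a heat-tolerant ligand at 70 °C for 3 hours before HPLC. This clears them, probably by giving back product.

Here, though, the order is for 0.1 mg, and the product peak would hold about twenty times that. It is also fully separated from its neighbours, so they will not contaminate my fraction. Even heavy handling losses would leave me with plenty. Whatever is tied up as adducts makes no difference to what I deliver, and heating would add hours and another LC-MS run.

I will purify immediately on C18 with water/acetonitrile and 0.1% TFA, keeping an eye on p-nitrophenol at 317 nm. I will collect the centre of the product peak, confirm its mass and purity, and hand over the reference sample.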